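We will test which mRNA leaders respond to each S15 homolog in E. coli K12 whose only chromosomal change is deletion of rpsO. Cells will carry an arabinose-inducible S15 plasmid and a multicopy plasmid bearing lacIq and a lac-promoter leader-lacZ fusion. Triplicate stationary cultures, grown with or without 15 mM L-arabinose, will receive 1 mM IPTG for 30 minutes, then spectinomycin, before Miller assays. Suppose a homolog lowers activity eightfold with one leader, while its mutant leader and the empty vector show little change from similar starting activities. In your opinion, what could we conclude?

A Miller assay counts all β-galactosidase in the cell, and this host retains a chromosomal lacZ that IPTG can induce. That enzyme could hide repression if it supplied most of the signal. The result itself limits its contribution, however. A background unaffected by S15 cannot exceed the activity remaining after repression, which is one eighth of the starting value. A small contribution is also reasonable for a single chromosomal copy alongside a multicopy reporter. Subtracting it would make the repression larger, so it cannot have created the effect.

Another possibility is that arabinose or S15 changes expression generally. In an rpsO deletion strain, supplying S15 can alter ribosome assembly and growth, while arabinose can be metabolized and change the condition of stationary cells. To explain the result, these effects would have to lower activity about eightfold. The empty vector shows that arabinose alone does little, and the mutant leader shows little change in cells producing the same homolog. Because starting activities are similar, the mutant is not merely a dead reporter with no room to fall.

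The supported conclusion is that this homolog specifically represses expression through that leader in E. coli, and that repression depends on the sequence or structure altered by the mutation. Recognition of the leader RNA by S15 is the likeliest explanation, although the assay alone does not demonstrate direct binding or separate reduced translation from effects on mRNA abundance. Eightfold is a fair description under these conditions and may understate repression of the fusion itself.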